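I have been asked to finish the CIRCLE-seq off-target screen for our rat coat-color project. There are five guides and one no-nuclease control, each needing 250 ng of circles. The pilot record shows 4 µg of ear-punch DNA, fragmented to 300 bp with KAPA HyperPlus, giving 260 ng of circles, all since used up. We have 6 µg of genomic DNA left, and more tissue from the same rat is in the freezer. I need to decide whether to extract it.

The usual response to a shortfall is to extract more tissue, which can be wasteful when sonication is what keeps circle recovery low. In that case I would try enzymatic fragmentation first. But HyperPlus already fragments enzymatically, so this DNA was never sonicated and that gain is not available to me.

My recovery is 260/4,000, or 6.5%. Six reactions need 1,500 ng of circles, and dividing by 0.065 gives about 23 µg of input. With 6 µg, I really am short. I will extract the frozen tissue and scale up the same preparation.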